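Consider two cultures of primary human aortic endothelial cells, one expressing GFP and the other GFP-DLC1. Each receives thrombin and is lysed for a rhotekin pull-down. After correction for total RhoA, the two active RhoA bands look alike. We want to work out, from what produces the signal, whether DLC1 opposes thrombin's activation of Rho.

Each band measures T = B + E, basal active RhoA plus that elsewhere. If E dominates, blocking B barely changes T. We therefore need B alone.

The sensor dT-2xrGBD relocates to endogenous Rho-GTP, and total internal reflection microscopy excites only the basal layer. Together they give a background-subtracted footprint intensity, F(t), that tracks basal Rho. Brightness also scales with expression, so divide by the prestimulus mean, F0.

Compare F(t)/F0 about 2 minutes after thrombin. A flat DLC1 trace, with rising GFP and catalytically dead controls, indicates basal inhibition.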